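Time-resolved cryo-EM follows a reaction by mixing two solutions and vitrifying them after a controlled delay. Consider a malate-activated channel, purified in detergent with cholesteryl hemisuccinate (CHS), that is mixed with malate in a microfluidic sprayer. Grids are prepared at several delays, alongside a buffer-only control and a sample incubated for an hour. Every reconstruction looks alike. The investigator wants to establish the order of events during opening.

A time course cannot reveal binding if the site remains occupied by something else. The sterol of CHS can sit in a fenestration, a lateral opening of the pore, while its succinate engages the arginines that coordinate malate. This appears to favor lipid-plugged states. Because micelles concentrate CHS, neither longer delays nor excess malate reliably overcomes it. The investigation proceeds in six steps.

1. Search the existing maps for sterols whose head groups contact probable malate-binding residues. Suspicion is strongest when those residues are accessible from the membrane.

2. Prepare the channel again, excluding CHS from solubilization onward. This step matters most. One option is extraction in dodecyl maltoside followed by exchange into lauryl maltose neopentyl glycol (LMNG). Hold other conditions constant, and image samples with and without malate before repeating the time course.

3. Classify every dataset with equal care, masking around the pore and fenestrations and imposing no symmetry. Compare pore contents and side chains, because unplugged particles may be a minority and their backbones may shift by only about an ångström.

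4. Assign the leftover densities. Chains of 16–18 carbons point to phospholipid, whereas LMNG tails have about ten. Lipid extraction and tandem mass spectrometry can confirm that a lipid is present, but cannot locate it.

5. Compute pore radii twice, including and excluding the modeled lipids. A path that exceeds the roughly 1.8 Å needed by bare chloride only after lipids are deleted is blocked by the plug.

6. Check proposed contacts with mutants and patch clamp, and simulate permeation under voltage. Width alone does not prove conduction.

Support for this mechanism is narrow, and lipid gating in native membranes remains a hypothesis. Until the comparison is complete, the time course shows only that no change was detected in CHS. If omission has no effect, bilayers and voltage are the next variables.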